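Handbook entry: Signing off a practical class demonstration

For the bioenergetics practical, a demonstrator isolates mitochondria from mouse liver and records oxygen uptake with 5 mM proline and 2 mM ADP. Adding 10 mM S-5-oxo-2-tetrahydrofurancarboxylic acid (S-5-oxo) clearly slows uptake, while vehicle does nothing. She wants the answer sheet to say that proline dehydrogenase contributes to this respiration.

These traces arise because proline dehydrogenase feeds electrons to the respiratory chain, so inhibiting it slows oxygen uptake.

1. Check the tissue, because 10 mM S-5-oxo can leave mouse kidney respiration unchanged despite an active enzyme. Kidney calls for tetrahydro-2-furoic acid (THFA), which works in both organs. This preparation is liver, where S-5-oxo is effective.
2. Compare the treated rate with the vehicle rate, to allow for dilution and drift.
3. Approve the answer as written, since the slowing supports a contribution from proline dehydrogenase.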